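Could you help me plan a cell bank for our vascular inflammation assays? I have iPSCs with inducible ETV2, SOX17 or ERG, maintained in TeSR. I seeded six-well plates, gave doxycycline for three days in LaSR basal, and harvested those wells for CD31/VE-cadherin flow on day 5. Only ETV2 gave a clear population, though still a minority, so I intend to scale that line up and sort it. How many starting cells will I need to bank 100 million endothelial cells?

Settle the conversion conditions before sizing the run. Both your factor choice and your yield come from unpassaged cells in one medium. ETV2 can go from about a third converted in LaSR basal to nearly all in plain DMEM/F12, which might spare you the sort. Sparse replating can bring SOX17 from a few percent VE-cadherin-positive to almost half.

1. Induce all three lines in LaSR basal, mTeSR and plain DMEM/F12, holding maintenance medium and growth factors constant. Leave insulin out of the DMEM/F12, since it lowers ETV2 conversion. Count the starting cells, and try both about 10% confluence and near confluence.
2. In every medium, lift one set with Accutase on day 2. Reseed at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and doxycycline, recording the fraction replated. Keep undisturbed and uninduced wells. Support for this step comes mostly from one SOX17 line, so try densities on either side and do not assume ERG will respond.
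3. Make the smaller adjustments next. Compare three, four and five days of induction, and titrate doxycycline, including 500 ng/mL and above.
4. Score VE-cadherin, CD34 and CD31 individually, because your double-positive gate can miss SOX17-converted cells. If CD31 lags, add 25 ng/mL FGF2 from day 2. It is not known to replace replating.
5. Compare E8 with TeSR for maintenance, as E8 may improve conversion.
6. Choose the factor and conditions on both purity and yield. Yield per starting cell = (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). For undisturbed wells, the replated fraction is 1.
7. Confirm the winner in a second line, and check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

The number to start with is then 100 million ÷ (yield per starting cell × fraction recovered after any sorting and freezing).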